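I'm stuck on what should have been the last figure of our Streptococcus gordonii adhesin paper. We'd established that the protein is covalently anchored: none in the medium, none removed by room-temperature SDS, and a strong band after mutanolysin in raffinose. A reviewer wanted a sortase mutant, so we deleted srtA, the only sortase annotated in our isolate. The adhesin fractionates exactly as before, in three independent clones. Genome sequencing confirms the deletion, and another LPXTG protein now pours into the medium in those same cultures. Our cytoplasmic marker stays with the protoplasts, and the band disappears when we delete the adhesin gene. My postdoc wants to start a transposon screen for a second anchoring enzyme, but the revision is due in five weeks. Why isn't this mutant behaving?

My best bet is that the mutant is fine and the adhesin is held by something your assay can't distinguish from covalent anchoring. Room-temperature SDS can leave tightly bound, aggregated or entangled proteins in place, and mutanolysin releases those too by dissolving the wall around them. Your original pattern therefore showed only tight wall association, which can occur with no sortase at all. Your second LPXTG protein shows that SrtA activity is gone, so I'd hold off on the screen.

This week, break wild-type and mutant cells, collect the walls and boil them twice in 4% SDS for 30 minutes. Wash thoroughly, since residual SDS inhibits mutanolysin, then digest. Blot equal cell equivalents of the SDS extracts, the digest and a no-enzyme control, using the other LPXTG protein in wild-type walls as your covalent standard.

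If boiling removes the adhesin from both strains, the attachment is noncovalent and the claim needs revising. Look for wall-binding repeats, and try extraction with 5 M LiCl or 8 M urea, though failure to extract would not imply a covalent bond. Showing that extracted, dialysed protein rebinds to walls from the adhesin deletion would make a good final figure.

If boiling removes it only from the mutant, you can report SrtA-dependent anchoring. Without SrtA it is probably retained by wall interactions or its uncleaved membrane-spanning tail. That blot answers the reviewer, ideally with srtA complementation, which I'd start now.

If it survives boiling in both and still needs mutanolysin for release, rule out a trapped aggregate with hot guanidine or urea plus reductant. Only then would I pursue another linkage, starting with a sortase-domain search of your genome and, if the adhesin has an LPXTG motif, a mutation in it. Check that the motif is followed by a hydrophobic stretch and a positively charged tail, because the motif alone is not a sorting signal. Demonstrating the bond itself takes chemical evidence, such as identifying the peptidoglycan-linked peptide by mass spectrometry.

The extractions should take about two weeks with replicates. If the mechanism remains open, describe the adhesin as tightly wall-associated and retained independently of SrtA, and explain the change to the editor.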